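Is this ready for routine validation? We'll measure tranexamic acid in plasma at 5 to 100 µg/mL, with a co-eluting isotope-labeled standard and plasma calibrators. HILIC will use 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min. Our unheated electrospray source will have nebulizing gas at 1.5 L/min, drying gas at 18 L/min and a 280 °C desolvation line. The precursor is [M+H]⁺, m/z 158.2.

Most people would ask about suppression by plasma, but your co-eluting labeled standard compensates for that.

You are also following a single product of a step that can make others, which can leave too little of the chosen form to measure. With this drug, an unheated spray diverts much of the signal into an acetonitrile adduct, probably partly through incomplete drying. High nebulizing gas and fast flow can all but extinguish [M+H]⁺, and for trace work the adduct reaches about sixfold lower.

To spoil an assay, however, that diversion must bring the remaining signal near its limit. At your low flows and strong drying, [M+H]⁺ is quantifiable down to a few tens of ng/mL, and both precursors give matching concentrations. Your lowest level is over a hundred times higher. Keep 158.2, calibrate on area ratios and proceed as written.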